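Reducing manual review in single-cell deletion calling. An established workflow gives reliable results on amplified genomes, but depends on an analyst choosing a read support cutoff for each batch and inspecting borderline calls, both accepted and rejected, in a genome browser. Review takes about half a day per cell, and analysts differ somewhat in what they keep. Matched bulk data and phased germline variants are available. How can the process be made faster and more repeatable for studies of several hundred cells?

Replace the analyst's cutoff with one calibrated automatically for each cell, and reserve review for ambiguous calls.

For candidates linked to a germline SNP, tolerate one reference read on the deletion haplotype, but no deletion reads on the other. Mismapping and mis-clipping make some deletion reads look like reference, so perfect linkage loses many real events. This suits deep MDA data, so check germline recovery on yours.

For each support count c of at least 2, divide candidates by positions with c phaseable reads. Fit this rate as k1 + k2·exp(−k3(c−2)), with nonnegative parameters, representing constant true deletions plus decaying errors. Take the lowest cutoff meeting a common target, such as an estimated 10% false discovery rate. Exclude cells whose fit fails or shows no decay.

To triage further, use inherited heterozygous deletions confirmed in bulk as positive controls, and candidates linked to both haplotypes as likely artifacts. Score calls by logistic regression on read support, local allele balance, mapping quality, repeat context and, for larger events, loss of one haplotype. Leave out the evidence used to assign labels, and match controls by size, because inherited deletions are often easier to detect. If training examples are scarce, use fixed written rules.

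Sort calls into accept, reject and review groups. Validate on 10 to 20 previously reviewed cells from donors and batches excluded from training, with two analysts resolving disagreements. Freeze the settings once the model agrees with analysts about as well as they agree with each other.

For the remaining review, generate IGV snapshots or Samplot images in batches. Audit a small random sample of accepted and rejected calls per batch, blind to study group, and record each cell's germline recovery to correct its burden.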